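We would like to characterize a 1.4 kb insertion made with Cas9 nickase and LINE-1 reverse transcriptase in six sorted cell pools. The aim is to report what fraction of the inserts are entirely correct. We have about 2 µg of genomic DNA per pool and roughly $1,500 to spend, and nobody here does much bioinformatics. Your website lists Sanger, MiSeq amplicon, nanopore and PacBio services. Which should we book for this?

Book PacBio HiFi amplicon sequencing, with all six pools barcoded together. It reads each whole insert accurately, whereas MiSeq can't span 1.4 kb, Sanger blurs mixtures, and standard nanopore errors obscure single-base changes.

Amplify from genomic primers outside both junctions, using a high-fidelity polymerase, about 25 cycles and three 100 ng reactions per pool. Aim for a few thousand insert-containing reads each. Don't cut out the expected band, since you'd discard truncated inserts. Include a sequence-verified plasmid control to measure background error, and note that PCR favors shorter products.

Request a quote for a shared run, including analysis reporting exact matches as a fraction of all insert-containing reads. If that exceeds $1,500, choose nanopore with unique molecular identifiers and consensus analysis, agreeing the primer design first.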